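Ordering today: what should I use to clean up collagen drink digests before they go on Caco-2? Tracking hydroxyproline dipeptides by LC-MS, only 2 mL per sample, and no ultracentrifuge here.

Order 3 kDa regenerated cellulose centrifugal filters, such as Amicon Ultra-2 or Ultra-4. They run in an ordinary benchtop centrifuge and retain digestive enzymes while letting Pro-Hyp and Hyp-Gly through. Choose the Ultra-0.5 and split samples if you only have a microcentrifuge. A 10 kDa unit is faster, but even diluted tenfold its filtrate can leave Caco-2 alive but leaky, inflating apparent transport. That doesn't happen in every lab, so check TEER whichever you use.

Prerinse with water to remove glycerol. Clear the digest at 10,000 g for 10 minutes, then filter the supernatant at 4°C, allowing 30 to 60 minutes at about 4,000 g in a swinging bucket. Keep the filtrate and freeze it in aliquots.

Bile salts and other salts can still pass through, so try fivefold, tenfold and twentyfold dilutions in HBSS, adjusting pH and aiming for about 300 mOsm/kg. Use the strongest that maintains TEER, with an identically treated digestion blank alongside. Tenfold is usually tolerated, while fivefold depends on the food.

Add dipeptide standards to today's order, plus isotope-labelled versions if affordable, and check recovery by spiking one digest before filtration. Skip C18 cleanup, because these polar dipeptides are poorly retained and easily lost in the wash.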